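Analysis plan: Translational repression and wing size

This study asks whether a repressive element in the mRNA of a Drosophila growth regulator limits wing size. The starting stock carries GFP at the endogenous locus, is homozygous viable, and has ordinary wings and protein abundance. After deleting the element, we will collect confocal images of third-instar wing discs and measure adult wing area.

Fluorescence reports how much protein is present, not how active it is. A mildly impaired fusion can support normal wings yet produce no overgrowth when derepressed. We will therefore make the same deletion independently in untagged flies. The primary outcome will be their wing area relative to their unedited parent. Tagged discs will supply the expression ratio, calculated as mutant over parent after background subtraction. Smaller wing changes in tagged flies, despite comparable mRNA changes, will suggest interference. Evidence for such masking is narrow, so this comparison will test it for our protein.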